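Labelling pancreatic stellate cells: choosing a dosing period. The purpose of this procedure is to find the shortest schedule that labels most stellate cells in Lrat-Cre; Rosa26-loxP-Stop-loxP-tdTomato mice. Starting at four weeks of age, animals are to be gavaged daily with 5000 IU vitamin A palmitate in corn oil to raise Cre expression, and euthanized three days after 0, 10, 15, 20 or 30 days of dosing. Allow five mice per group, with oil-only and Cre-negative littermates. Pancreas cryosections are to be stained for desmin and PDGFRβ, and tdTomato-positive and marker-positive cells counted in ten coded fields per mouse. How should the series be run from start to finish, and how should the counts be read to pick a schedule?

Because recombination is permanent, labelling should accumulate towards a plateau. It may also rise with age alone, which your oil-only littermates will reveal if collected at every endpoint.

Vitamin A could conceivably increase red cell numbers through proliferation, but retinoids generally keep stellate cells quiescent. Moreover, proportional expansion would leave the labelled fraction unchanged. Raising that fraction from 30% to 70% would require labelled cells to expand selectively about fivefold, which is unlikely and would be obvious in marker-positive cell density. Desmin and PDGFRβ also stain vascular mural cells, which could lower the apparent plateau, but excluding vessel walls consistently should keep this from changing your choice.

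Genotype the mice, distribute litters and sexes across groups of five, and start daily gavage at four weeks with equal volumes of light-protected vitamin A or oil. Monitor weight, skin and gait, since the dose is high. Euthanize three days after each schedule ends, promptly fix the pancreas in paraformaldehyde, cryoprotect in sucrose, freeze and section. Stain both markers and nuclei, set the red threshold using Cre-negative tissue, and count ten coded fields.

For each mouse, divide red marker-positive cells by all marker-positive cells to obtain efficiency, and by all red cells to check specificity. Plot efficiency against duration beside the oil controls. Choose the shortest well-tolerated schedule that labels a clear majority and approaches the plateau while retaining specificity and stable cell density. If 20 and 30 days agree and 15 falls short, for example, choose 20.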